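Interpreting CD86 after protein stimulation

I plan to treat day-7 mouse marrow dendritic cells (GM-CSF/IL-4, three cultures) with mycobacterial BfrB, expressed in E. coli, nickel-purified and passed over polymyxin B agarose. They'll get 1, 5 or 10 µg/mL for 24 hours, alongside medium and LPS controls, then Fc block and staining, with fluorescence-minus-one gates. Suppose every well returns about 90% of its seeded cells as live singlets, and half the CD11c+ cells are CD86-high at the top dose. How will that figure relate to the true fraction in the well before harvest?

I'm measuring a fraction among the cells that reach the cytometer, so I first wonder which cells might be missing. If BfrB killed immature dendritic cells preferentially, the survivors would look more mature without any cell having raised its CD86. But turning a 25% CD86-high population into a 50% one that way would mean losing half the CD11c+ cells. Here about 90% of the seeded number come back alive at every dose, just as in medium. Day-7 cultures are unlikely to divide enough in 24 hours to conceal killing on that scale, so I can set it aside.

Could the harvest select cells instead? These cultures contain firmly adherent, macrophage-like CD11c+ cells that tend to carry less CD86, and leaving them behind would inflate the fraction. Again, the recovery limits the damage. If I seed 100 cells, all CD11c+, and recover 90 with 45 CD86-high, the original fraction lies between 45% and 55%, whatever the missing ten were. If only about 70% of the recovered cells are CD11c+ and every missing cell was too, the range widens only to roughly 43–57%. Those limits require completely one-sided loss, so the real error is probably smaller.

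I also wonder about pipetting, since disrupting clusters can mature these cells. A substantial rise in surface CD86 takes hours, though, so a prompt harvest followed by cold staining gives it little opportunity.

I therefore expect the measured figure to be a good estimate of what was in the well. About half the CD11c+ cells were CD86-high before harvest, probably within a few percentage points and roughly five to seven at the extremes.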